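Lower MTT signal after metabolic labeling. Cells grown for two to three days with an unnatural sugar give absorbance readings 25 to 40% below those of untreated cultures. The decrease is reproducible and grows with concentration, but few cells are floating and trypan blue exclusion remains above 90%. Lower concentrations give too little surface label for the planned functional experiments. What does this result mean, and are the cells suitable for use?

The cells are most likely growing more slowly or reducing less MTT per cell, with little actual death. They are probably usable, provided the function being studied is intact.

Count cells in parallel wells and divide absorbance by cell number. Unchanged signal per cell means slower growth, so simply replate equal live numbers for experiments. Lower signal per cell indicates a metabolic change. Include a matched vehicle control, ideally at 0.1% DMSO or less, because solvent often rises with dose.

Keep the concentration that labels well, and compare labeled and vehicle-treated cells in a functional assay that doesn't depend on the label. If they match, proceed. If not, try labeling for 24 hours or resting overnight without sugar, then recheck the surface signal, which fades with turnover.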